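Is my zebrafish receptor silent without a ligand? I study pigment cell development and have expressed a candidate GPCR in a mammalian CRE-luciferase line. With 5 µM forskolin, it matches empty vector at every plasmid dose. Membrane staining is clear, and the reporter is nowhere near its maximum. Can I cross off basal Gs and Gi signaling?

You can't yet, because a receptor activating both can push cAMP production up and down equally, leaving even an unsaturated reporter unmoved. Repeat your doses with no forskolin, which favors detecting Gs, with 5 µM, and with about 50 µM, which favors Gi. Always divide by identically treated vector. Then disable each pathway in turn. Stimulation appearing after pertussis toxin points to hidden Gs, while suppression appearing in Gαs/olf knockout cells that still respond to forskolin points to hidden Gi. So far, you have shown only no net change in one condition.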